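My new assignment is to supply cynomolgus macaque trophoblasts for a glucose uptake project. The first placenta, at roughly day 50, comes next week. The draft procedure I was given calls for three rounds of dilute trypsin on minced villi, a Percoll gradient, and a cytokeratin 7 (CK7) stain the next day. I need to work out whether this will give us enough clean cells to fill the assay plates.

Three rounds may end before the good cells emerge. In early rhesus villi, later digests can be much richer and purer, with little stroma after Percoll and plating. That is unproven for cynomolgus, so I will add five 30-minute rounds in 0.2% trypsin and process all eight separately. At 24 hours I will score the percentage of cells that are CK7-positive and vimentin-negative, since early double-positive cells would pass on CK7 alone. I will keep rounds that reach 90% and also yield, attach and thaw well.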